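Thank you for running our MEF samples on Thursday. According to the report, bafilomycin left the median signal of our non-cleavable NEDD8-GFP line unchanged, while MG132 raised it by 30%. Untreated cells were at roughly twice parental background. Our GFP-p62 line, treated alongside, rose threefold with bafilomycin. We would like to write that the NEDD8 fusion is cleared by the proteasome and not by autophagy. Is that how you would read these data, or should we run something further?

I'd blot before making that claim, because flow can miss autophagic clearance of this fusion. NEDD8 joined directly to GFP's N-terminus can leave it nearly dark in mammalian cells, possibly by impairing folding, so protein could accumulate without moving the median. The p62 response shows that bafilomycin worked, but not that your fusion fluoresces. The MG132 effect is also small: if those are raw medians, it represents about 60% after background subtraction, but MG132 can also increase autofluorescence and expression from CMV promoters.

I'd do the following in three independent experiments:

- Repeat the flow with matched GFP blots and without cycloheximide, which itself suppresses autophagy. A stronger full-length band (about 36 kDa) with bafilomycin would indicate lysosomal clearance. Include treated parental and GFP-only cells to correct for background and expression effects.
- Add 50 µg/mL cycloheximide with DMSO, 10 µM MG132 or 100 nM bafilomycin, and blot for GFP at 0, 0.5, 1, 2, 4 and 6 hours. Loss of the full-length band that MG132 prevents would support proteasomal clearance. The blot will also reveal any free GFP (about 28 kDa), which could supply much of your signal.
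- Include 100 nM bortezomib in both, since MG132 also inhibits some lysosomal proteases.

If your construct has no spacer, stay with blots, or insert about eight residues and check that fluorescence then tracks the band. If the fusion barely decays, it may simply be long-lived, and an inducible promoter shutoff would let you follow it for longer. Excluding autophagy more firmly would take ATG5 or ATG7 knockout cells.

For now, you could write: "NEDD8-GFP fluorescence increased modestly with MG132 but not detectably with bafilomycin, consistent with a proteasomal contribution to its turnover, although autophagic clearance is not excluded."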